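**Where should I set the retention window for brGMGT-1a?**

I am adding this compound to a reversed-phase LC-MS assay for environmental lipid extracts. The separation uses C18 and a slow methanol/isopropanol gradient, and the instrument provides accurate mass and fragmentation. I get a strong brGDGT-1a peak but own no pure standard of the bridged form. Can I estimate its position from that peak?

Most people would search a few minutes earlier, where bridged isoprenoid tetraethers fall relative to their partners. That would probably miss it. Start in the minute after brGDGT-1a, tail included, looking for a doublet delayed by about 0.4 and 0.7 minutes. Extract m/z 1019.994 within roughly 3 ppm, then check the remaining trace. Confirm candidates by MS/MS: the isomeric brGDGT-1b readily drops a whole alkyl chain, while the bridge hinders this. These timings rest on one method, so verify yours by running a characterised extract in both separation modes.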